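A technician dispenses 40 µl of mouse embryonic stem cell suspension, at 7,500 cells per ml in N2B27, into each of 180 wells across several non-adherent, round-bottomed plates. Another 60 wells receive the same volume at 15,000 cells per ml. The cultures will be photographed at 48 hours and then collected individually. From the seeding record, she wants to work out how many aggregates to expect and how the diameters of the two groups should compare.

The calculation follows from how the dispensed cells come together.

1. Find the cells in each compartment. This number, n, is concentration times volume. A volume of 0.040 ml gives 300 cells in the first group and 600 in the second.

2. Decide how many aggregates share those cells. Call the mean number k. It depends on both medium and vessel. In hanging drops of N2B27 holding about 800–1,000 cells, several unequal aggregates typically form, and k has to be measured from intact drops. Here the N2B27 is in non-adherent, round-bottomed wells, where cells coalesce into one body, apparently through confinement and their own movement. We can therefore take k = 1, as usual.

3. Derive the yield. With W compartments and a recovered fraction r, the number collected is W × k × r, which reduces to W × r. She should expect 180 smaller and 60 larger aggregates in the plates. If she allows for a 5% handling loss, she can plan on about 171 and 57 after collection.

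4. Derive the starting size. The average number of founding cells is at most n/k. With k equal to one, that is up to 300 or 600 cells, and aggregates within each group should be similar because they received similar inputs.

5. Convert cell number to diameter. The volume of a sphere is proportional to its diameter cubed. Given comparable growth and packing, the diameter ratio is therefore (600/300)^(1/3), or about 1.26. The second group should be roughly a quarter wider, although this is only a geometric guide.

6. Compare with the scheduled photographs. At 48 hours she should make the routine confirmation that each well contains one aggregate, measure the diameters, and keep the aggregates separate afterwards to prevent fusion.

Counting wells is thus a sound way to predict her yield, and the seeding density sets the expected size.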